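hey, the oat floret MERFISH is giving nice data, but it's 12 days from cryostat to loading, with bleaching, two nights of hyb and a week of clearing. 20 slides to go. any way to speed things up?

The week of clearing is where I'd cut, and overlapping batches will probably save you even more. Cereal florets can give good data without ever turning transparent, probably because the walls survive digestion, so clear for a set time. Keep both nights of hyb, since shortening that risks counts to gain just a day.

Oat may need its own timing, so on the next batch, take two neighboring sections and clear one for your usual seven days. Give the other one day with proteinase K at 47 °C, then a day in clearing buffer without enzyme at 37 °C (up to four to suit your slot). Load if autofluorescence is low and DAPI is crisp, bleaching another three hours before staining if needed. Compare transcripts per cell, blank barcode rate and background, especially near the lemma and palea, which tend to be the stubborn parts. If the two match, you're down to seven days. If not, try five days of clearing.

Meanwhile, section and fix several slides in one sitting. They can wait in 70% ethanol at 4 °C for up to about a month, and you can bleach upcoming slides while others hybridize. Then start two or three every few days, matched to your instrument slots. At four runs a week, all 20 would take about six to seven weeks even with the current protocol.

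If these slides compare genotypes or stages, spread each group across batches and any protocol change. And if instrument time is already the bottleneck, just stagger them and keep the prep that works.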